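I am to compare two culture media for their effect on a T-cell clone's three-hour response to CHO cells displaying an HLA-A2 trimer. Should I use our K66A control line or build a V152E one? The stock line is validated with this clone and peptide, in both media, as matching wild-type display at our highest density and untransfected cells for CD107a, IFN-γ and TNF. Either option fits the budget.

A point mutant is going to define my zero, which makes me pause. A weakened ligand can still drive a sensitive cell when there is plenty of it. That is probably why K66A leaves some T cells responding, and why V152E is the better first attempt for an untested receptor. K66A can also depress surface levels despite the tethered peptide.

For either problem to affect me, though, the mutant would have to stimulate above a ligand-free baseline or be underdisplayed. Its validation excludes both, with my receptor, peptide and media, at the density where leftover activity would show most. A new construct would only have to earn the same standing. I'll thaw the K66A line and run the comparison.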